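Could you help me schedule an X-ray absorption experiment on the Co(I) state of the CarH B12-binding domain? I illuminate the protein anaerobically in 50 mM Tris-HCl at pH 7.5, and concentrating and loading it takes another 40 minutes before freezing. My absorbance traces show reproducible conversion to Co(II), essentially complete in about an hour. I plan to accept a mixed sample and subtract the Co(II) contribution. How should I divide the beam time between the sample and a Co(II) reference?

Move the protein into phosphate before allocating beam time. CarH-bound Co(I) decays faster in Tris, so part of the loss you plan to subtract is avoidable, however reproducible it looks. Exchange thoroughly into 50 mM sodium phosphate and 100 mM NaCl at pH 7.5, because tenfold dilution still leaves 5 mM Tris. Follow 388 nm in both buffers, matching pH, ionic strength, temperature, degassing and illumination. If the decay is exponential, fit k and estimate the fraction surviving your handling as exp(−40k), with k per minute. Plan around your measured phosphate value, since no general correction factor exists.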